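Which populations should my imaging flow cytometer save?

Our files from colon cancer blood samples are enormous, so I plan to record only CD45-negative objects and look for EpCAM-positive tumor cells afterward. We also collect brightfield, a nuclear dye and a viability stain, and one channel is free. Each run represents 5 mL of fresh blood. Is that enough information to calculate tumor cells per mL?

A CD45 signal arises wherever the protein sits, including on tumor cells that received it from leukocyte vesicles. Your recording rule would erase those cells permanently.

Shrink the files by saving all nucleated objects above a permissive EpCAM threshold, including small ones. Fill the free channel with a lineage cocktail against CD3, CD14, CD16, CD19, CD20 and CD56. Afterward, select live cells and refine the EpCAM boundary against fluorescence-minus-one and fully stained healthy controls.

Tally lineage-negative cells in two columns, one with CD45 and one without. Put lineage-positive candidates in a third, as tumor cells sometimes show CD3, CD14 or CD16 as well. Inspect the pictures for doublets and stuck debris before accepting or rejecting anything. Your concentration is (column one + column two + verified column three) / 5 mL. Show each column alongside its count from an equal volume of healthy blood.

Pictures cannot prove tumor origin, and genetic evidence for the extra populations remains slim. If possible, sort a parallel tube and look for copy-number changes absent from the patient's leukocytes.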